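How can a sensible selection rule spoil a measurement? Consider molecular motors, whose rotation is followed with attached beads. Accepting only beads that draw clear rings excludes many real rotors with smudged tracks. The estimated top speed can come out low, although the kinetic curves fit well.

Or consider vaccine antigens joined to self-assembling peptides. Advancing only those that form measurable particles can eliminate one that would induce strong antibody responses. Why it works is unsettled, but immunization can reveal what sizing misses. Each rule treats a familiar trait of successes as compulsory.

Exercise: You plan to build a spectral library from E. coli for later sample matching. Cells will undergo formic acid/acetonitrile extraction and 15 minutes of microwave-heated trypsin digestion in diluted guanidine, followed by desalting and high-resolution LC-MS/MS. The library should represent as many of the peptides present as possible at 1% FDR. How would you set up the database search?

Solution: Look for a setting that makes a typical trait compulsory, because whatever survives it will appear to confirm the assumption. Search engines usually permit only two or three missed cleavages. Near-complete cutting thus corresponds to the clear ring or measurable particle, and long, partly cut peptides to the rejected successes. A default library would be too small and misleadingly rich in short peptides.

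Analogy cannot supply the size of the loss. In this preparation, heavily miscleaved peptides can form the majority, and a limit of five typically gives about 2.4 times the yield of two.

Begin with evidence the search has not filtered: calculate M = z × (m/z − 1.0073) for every fragmented precursor. Start at five missed cleavages and about 6,000 Da, with length and charge ranges covering those precursors. Compare limits from two to five at fixed FDR, go higher if yields are still rising, and choose the lowest near the plateau. Before adding the new peptides to the library, confirm that they contain the extra uncut sites and score well above decoys.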